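A microscopist would naturally assume that the lectin IB4 stains all microglia, the brain's resident immune cells. In mixed rat cultures, I read, it lights up round, activated ones but can leave branched ones lost in the background, so totals run low. An antibody against Iba1 shows both. My general takeaway is that a method favouring one form cannot take a census.

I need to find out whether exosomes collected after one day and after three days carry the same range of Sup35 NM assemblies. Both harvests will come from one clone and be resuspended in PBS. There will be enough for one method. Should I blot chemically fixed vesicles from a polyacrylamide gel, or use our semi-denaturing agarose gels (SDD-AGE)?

This is a census too, and the agarose gel would take it selectively. Long SDS-resistant polymers are my round cells. Small oligomers, which either fall apart in SDS or resolve poorly, are my branched ones. I could call the harvests equivalent while missing a marked difference in oligomers.

So I'll fix. Unlike a microscopist, I can't just add a better probe afterwards, because detergent may already have destroyed what I want to see. Intact vesicles will get 0.005% glutaraldehyde for 15 minutes at 37°C, then a Tris quench, SDS-PAGE and blotting. I'll also cross-link exosomes carrying only soluble NM. These can smear even when the corresponding lysate stays monomeric, so a smear alone won't count as aggregation.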